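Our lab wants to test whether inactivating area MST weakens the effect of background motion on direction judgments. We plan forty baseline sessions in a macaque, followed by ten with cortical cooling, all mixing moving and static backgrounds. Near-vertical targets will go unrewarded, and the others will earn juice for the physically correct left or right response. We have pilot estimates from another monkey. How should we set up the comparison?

From the first session, put the reward boundary at the monkey's estimated perceptual shift. Withholding juice near vertical leaves one-sided errors elsewhere, so learned compensation could masquerade as a cooling effect.

Fit all psychometric curves jointly after each trial, with midpoints P_c + D. D is shared decision bias, and P_c is each background's perceptual shift, zero when static. Use pilot-based priors, allowing P_c to change during cooling. Reward "right" above estimated P_c and "left" below, excluding D.

Validation is limited, so simulate learners first and check baseline sessions for decline.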